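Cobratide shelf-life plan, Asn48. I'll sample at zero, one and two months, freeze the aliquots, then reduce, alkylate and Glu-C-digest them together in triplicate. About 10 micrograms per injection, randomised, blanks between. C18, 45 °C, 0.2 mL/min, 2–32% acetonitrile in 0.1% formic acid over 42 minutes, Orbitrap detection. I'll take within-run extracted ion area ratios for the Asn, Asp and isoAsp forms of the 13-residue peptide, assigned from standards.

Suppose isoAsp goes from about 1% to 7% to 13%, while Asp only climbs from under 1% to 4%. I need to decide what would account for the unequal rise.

Let's compare the gains: isoAsp rises about 12 points and Asp a little over 3, so we have roughly three or four to one. When Asn deamidates through a succinimide, the ring can open at either carbonyl, and it typically favours isoAsp by about that much.

Could drifting chromatography create the imbalance? The two isomers can ionise somewhat differently, but turning equal gains into these would take a threefold or greater bias. We are comparing nearly identical peptides within each run, with standards for assignment and randomised injections. Provided the peaks are resolved, drift should only nudge the ratio.

Could we be making isoAsp during reduction and digestion? We could make some, but all aliquots are processed together, and the time-zero sample limits that contribution to about 1%. It cannot explain a rise to 13% that tracks storage time.

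So we can attribute the unequal rise to ordinary deamidation of Asn48 during storage, through a succinimide that hydrolyses preferentially to isoAsp. Both products come from one intermediate, and we need no second pathway. For shelf life, we should count them together, giving about 17% deamidated at two months.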